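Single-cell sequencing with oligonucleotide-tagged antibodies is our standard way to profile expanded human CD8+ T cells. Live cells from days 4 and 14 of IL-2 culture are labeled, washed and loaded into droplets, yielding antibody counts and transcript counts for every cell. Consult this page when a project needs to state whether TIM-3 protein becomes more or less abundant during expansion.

Antibody tags applied to live cells count only exposed protein. Because late effectors can keep much of their TIM-3 inside, tag counts can drop while cellular abundance climbs.

1. Reserve cells and whole-cell lysate from every harvest, since the libraries cannot supply total protein afterward.
2. Stain two aliquots with fixable viability dye and saturating fluorescent anti-TIM-3, then fix, permeabilize and block both. Shared processing keeps them comparable.
3. Restain just one with the same conjugate and run both on a flow cytometer. The restained aliquot reports total protein, and its partner reports surface protein.
4. Titrate that second stain against TIM-3-negative cells, because opening cells increases nonspecific binding.
5. Subtract matched backgrounds and give each donor separate late/early ratios for surface and total. Base statements about abundance on the total, and label tag counts as surface TIM-3.
6. Treat transcript counts as support only, because RNA need not track protein.
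7. Immunoblot the lysates to verify the direction. The paired stain needs validating, and the pattern is known from only one culture system.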